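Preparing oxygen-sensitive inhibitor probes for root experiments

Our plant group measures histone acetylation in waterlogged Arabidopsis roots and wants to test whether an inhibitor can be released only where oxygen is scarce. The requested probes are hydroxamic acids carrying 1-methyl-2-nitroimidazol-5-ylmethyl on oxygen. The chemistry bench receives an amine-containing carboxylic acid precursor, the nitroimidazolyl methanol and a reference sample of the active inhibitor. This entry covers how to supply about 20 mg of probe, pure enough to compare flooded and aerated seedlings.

Make the protected hydroxamic acid first, and attach the nitroimidazole afterward by alkylation. Do not take the familiar path through N-hydroxyphthalimide and alkoxyamine coupling. Although it serves for nitrobenzyl masks, the hydroxylamine needed here is unstable, and neither cold storage nor immediate use is known to solve that.

1. Protect any amine and indole nitrogens with Boc. Once these are blocked, O-alkylation proceeds well, so concern about N-alkylation should not deter you.

2. Stir the acid with carbonyldiimidazole (1.5 equivalents) in dry THF at room temperature for one hour to activate it. Add hydroxylamine hydrochloride (2 equivalents) and continue for 18 hours. Plan on isolating 50–65%.

3. Prepare the chloride from the nitroimidazolyl methanol to provide a leaving group. Use gloves and a fume hood, because it is a powerful alkylating agent.

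4. Form the hydroxamate anion with sodium hydride (initially 1.0–1.1 equivalents) in dry DMF for 20 minutes at −5 °C. Work on a small scale and never apply heat, as this combination can undergo thermal runaway.

5. Add the chloride (initially 1.0–1.1 equivalents), allow the flask to reach room temperature, and stir for 18 hours. The O-alkyl product typically forms in 70–85% yield.

6. Inspect the LC-MS trace. The target is 139 Da above the hydroxamic acid. Material at 278 Da above it is dialkylated and calls for less base and chloride.

7. Deprotect for about one hour at room temperature with trifluoroacetic acid and triisopropylsilane in dichloromethane, then purify by reversed-phase HPLC. Allow for 50–60% here and 20–30% across the sequence.

8. Establish that the methylene is on oxygen by carbon NMR and loss of the ferric chloride color, because the N-linked isomer has the same mass.

9. Screen for the reference inhibitor by HPLC, since any carryover would also act in aerated roots.

These yields come from a single cinnamic substrate, so rehearse each new precursor on a few milligrams.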